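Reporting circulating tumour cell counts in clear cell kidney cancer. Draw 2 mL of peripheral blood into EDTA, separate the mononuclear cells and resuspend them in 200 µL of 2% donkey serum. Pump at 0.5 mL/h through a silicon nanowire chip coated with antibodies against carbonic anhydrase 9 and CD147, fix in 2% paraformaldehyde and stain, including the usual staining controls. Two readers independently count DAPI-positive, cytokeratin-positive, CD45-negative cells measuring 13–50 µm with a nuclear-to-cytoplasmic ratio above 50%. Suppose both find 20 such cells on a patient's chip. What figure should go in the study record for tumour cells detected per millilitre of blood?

I'll trace the cells from the tube to the count. They start in 2 mL of blood, and the mononuclear fraction from all of it ends up in 200 µL. That concentrates them without changing how much blood they represent. At 0.5 mL/h, the suspension passes through in 24 minutes. No aliquot is set aside, so the chip corresponds to the whole 2 mL. The two readers are looking at the same cells, so their counts are not added.

Where could cells go missing? Some may sediment with the red cells, stay in the tubing or pass the antibodies uncaptured. Others may be captured but stain too weakly for cytokeratin, which can happen in clear cell cancer. Together these losses could be substantial, and they would matter if I were claiming the true concentration in the circulation. The record asks for cells detected, however, so they don't change the figure, and I have no measured recovery with which to correct it.

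Could the 20 include other cells? CD147 is also present on leukocytes, so some will stick to the chip. To be counted, though, a leukocyte would have to appear cytokeratin-positive, lack CD45 and meet the size and nuclear criteria. With satisfactory staining controls, I see no reason to think that accounts for much of the count, and no basis for subtracting anything.

I'd record 10 circulating tumour cells detected per mL of blood, from 20 cells divided by 2 mL. Alongside it I'd keep the raw count and blood volume, noting that the figure is uncorrected for recovery.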